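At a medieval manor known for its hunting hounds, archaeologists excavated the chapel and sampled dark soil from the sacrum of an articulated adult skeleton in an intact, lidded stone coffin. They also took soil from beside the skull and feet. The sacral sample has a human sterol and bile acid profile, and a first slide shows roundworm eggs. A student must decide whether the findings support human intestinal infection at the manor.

1. Start by counting eggs per gram in the sacral, skull and foot samples. Why does this matter most?

The intestines decay over the pelvis. Eggs concentrated there, with few or none at the head and feet, support infection during life. Similar counts throughout would suggest contaminated soil.

2. Do the hounds make it necessary to sequence host DNA first?

They do not. That precaution belongs to loose coprolites from sites with dogs, because even those with clear human lipids can contain mainly dog DNA and may be canine. This soil came from the pelvis of an undisturbed person inside a closed coffin. Its position identifies the host, so the student can proceed with routine microscopy.

3. What should the student report if the eggs are concentrated at the sacrum?

The report should state that this person carried roundworm and give the counts for all three samples. Molecular confirmation is unnecessary. Sequencing can miss roundworm, particularly when eggs are sparse, so a negative DNA result would not overturn a sound identification.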